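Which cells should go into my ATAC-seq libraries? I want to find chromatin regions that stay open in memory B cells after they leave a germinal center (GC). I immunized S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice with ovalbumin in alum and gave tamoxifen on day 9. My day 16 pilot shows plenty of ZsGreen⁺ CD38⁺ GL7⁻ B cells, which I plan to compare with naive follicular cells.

Add a division-history reporter before making libraries. Your driver also marks activated cells that become memory outside GCs, even with later tamoxifen, so perhaps half your chromatin would come from them. Cross in Vav-tTA and Col1a1-tetO-H2B-mCherry, give doxycycline on days 6–12, and sort green memory cells whose mCherry has faded to GC levels. Selecting switched cells sacrifices about half your target, while antigen bait can enrich the contaminants. Results vary between labs, so confirm that your dim cells carry more somatic mutations than the bright ones.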